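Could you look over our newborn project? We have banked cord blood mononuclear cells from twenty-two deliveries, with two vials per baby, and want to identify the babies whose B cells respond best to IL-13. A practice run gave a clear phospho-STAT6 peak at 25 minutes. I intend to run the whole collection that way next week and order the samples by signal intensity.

Make CD23 induction your deciding measurement. A shortened form of IL-13Rα1, expressed unevenly across individuals, lets STAT6 become phosphorylated yet dampens what follows, so bright samples may respond poorly.

Split each baby's negatively selected B cells between plain medium and 20 ng/mL IL-13. Harvest both after 24 hours, gate live CD19-positive cells, and order the babies by percent CD23-positive with cytokine minus percent without. Reserve an aliquot for 30-minute pSTAT6 to aid interpretation. The evidence is slim and may not extend to cord blood, so confirm your highest and lowest using their second vials.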